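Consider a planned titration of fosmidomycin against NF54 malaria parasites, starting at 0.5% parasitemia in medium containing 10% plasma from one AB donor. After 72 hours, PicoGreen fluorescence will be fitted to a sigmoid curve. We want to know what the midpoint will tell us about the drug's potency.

Fluorescence follows growth, and growth requires isoprenoids. These come from synthesis, which fosmidomycin inhibits, and from salvage through the prenol kinase, whose plasma substrate is thought to be geranylgeraniol. Without drug, synthesis suffices, so normalizing to untreated wells cannot cancel salvage. With drug, salvage fills part of the gap and pushes the midpoint upward.

One curve therefore describes drug and medium together. To isolate the removable contribution, hold donor, red cells and readout constant and calculate:

Shift = IC50 in 10% whole plasma / IC50 in 10% delipidated plasma.

Expect about three. For the denominator, solvent-extract 20 mL of the AB plasma, dialyze against 5 L of 0.9% saline overnight, and supplement its medium with palmitate (30 µM), oleate (30 µM) and cholesterol (6 µM). Obtain three side-by-side 72-hour pairs, checking that untreated growth is alike.

The denominator still includes salvage, since kinase loss increases sensitivity in delipidated plasma, just as in lipid-rich albumin. Attach each midpoint to its medium, and compare experiments only at a fixed lipid source, lot and concentration.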